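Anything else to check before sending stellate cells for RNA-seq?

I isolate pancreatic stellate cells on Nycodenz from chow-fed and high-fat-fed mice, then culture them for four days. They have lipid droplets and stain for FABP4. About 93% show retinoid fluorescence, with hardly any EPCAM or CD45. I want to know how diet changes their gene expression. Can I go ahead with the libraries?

Check for mesothelium first. These surface cells co-purify and can pass every test you listed, so an apparent diet effect could reflect cell composition. They can make up roughly a third of a preparation, although evidence is thin, so measure yours.

On day four, co-stain each group for GPM6A (mesothelium) and SCA1 (stellate fibroblasts), counting against all nuclei. Run qPCR for mesothelial Msln and Upk1b against fibroblast Dpt. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells. Before making libraries, confirm that Msln and Upk1b have dropped sharply while Dpt remains.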